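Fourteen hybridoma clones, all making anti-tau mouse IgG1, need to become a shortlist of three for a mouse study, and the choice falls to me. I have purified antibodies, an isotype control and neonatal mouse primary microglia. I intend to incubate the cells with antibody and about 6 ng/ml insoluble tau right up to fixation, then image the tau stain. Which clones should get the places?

Taking the three brightest wells would be the standard move, and it could cost me my best clones. The stain shows the balance of tau coming in and disappearing, and in this system active IgG1 antibodies bring it down to around half of control. Without Fcγ receptor engagement, an antibody can even push it well above control.

So I'll measure spot area per viable cell and score each clone as 1 − clone/isotype within its own cell preparation. Before sorting, I'll compare complexes with and without about 3 µg/ml anti-CD16/CD32, using a 1.5-hour pretreatment and adding it again with the complexes. If the blocker brightens the cells, a brightness ranking would misjudge receptor-dependent activity.

Is this sure to find the right clones? I can rely on the dimming, which holds for several mouse IgG1 antibodies in these cultures, and it gives me a workable ranking. It isn't established that the ranking predicts benefit in animals, so that is the question for our mouse study. I'll nominate the three clones with the greatest net lowering of tau staining.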